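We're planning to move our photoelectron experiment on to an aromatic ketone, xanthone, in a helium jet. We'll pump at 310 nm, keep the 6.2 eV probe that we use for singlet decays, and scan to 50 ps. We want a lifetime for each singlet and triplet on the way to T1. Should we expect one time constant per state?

You may get fewer. You're carrying a detector proven on one class of target over to another, which may lack whatever made detection work. Flu laboratories meet this when primers established on bird viruses fail on pig samples full of virus, probably through sequence mismatch.

Your triplets are the pig samples. Each state ionizes chiefly to the cation that retains its hole, and a deeper hole or a lower-lying state widens the gap. Nitroaromatic cascades can look too fast, probably because of such an unreachable cation. For xanthone it's only a suspicion, but you could mistake an undetectable state for a fleeting one.

An absent step can still be a slow one, so work out every state's configuration, paying most attention to triplets lacking a low singlet analogue. Subtract the gap to its own cation state, at the excited state's geometry, from 6.2 eV. If little or nothing remains, arrange an extreme-ultraviolet probe. Transient absorption in an alkane, pumped at 310 nm, should also expose a slow intermediate, though its lifetime may differ in your jet.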